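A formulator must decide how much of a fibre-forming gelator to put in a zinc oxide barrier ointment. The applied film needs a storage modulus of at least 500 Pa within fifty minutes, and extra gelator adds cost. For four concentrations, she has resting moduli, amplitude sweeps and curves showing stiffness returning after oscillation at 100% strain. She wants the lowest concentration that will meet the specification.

Measure recovery after about 700% strain before choosing a concentration. The reason follows from how the film forms.

Shear strain is displacement divided by thickness, so dragging the top of a 1 mm layer just 7 mm imposes 700%. The resulting modulus is G′film = G′₀ × R(γ), where G′₀ is the resting modulus and R is the fraction regained after strain γ.

Using the existing curves assumes that R stops falling once the gel flows. Yet G″ exceeding G′ means only that dissipation outweighs storage. Much of the network probably survives 100% and reconnects, while badly broken fibres rebuild poorly. R can thus drop from nearly one to roughly a tenth. Evidence for that size is thin, so measure it at every concentration.

Record G′₀ on fresh samples at a common linear strain. Shear for 10 minutes at either 100% or 700%, probe for 50, and run three cycles, always dividing by G′₀. Recheck low values with roughened plates. Select the lowest concentration satisfying G′₀ × R(700%) ≥ 500 Pa, allowing a margin because real spreading may be harsher.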